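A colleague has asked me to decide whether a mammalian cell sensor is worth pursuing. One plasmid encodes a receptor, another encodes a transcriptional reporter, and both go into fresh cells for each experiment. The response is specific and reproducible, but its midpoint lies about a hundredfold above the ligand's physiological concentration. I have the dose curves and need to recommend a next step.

Most people would start by titrating the DNA. I cannot count on that, because it preserves the cell-to-cell differences in copy number that probably distort these curves. Transient delivery alone can hide two orders of magnitude of sensitivity, which is our entire shortfall. That figure has narrow support, so I must measure our own shift. My recommendation is to integrate at least the receptor, select until untransfected controls are dead, and determine the pool's EC50 alongside the transient version under identical conditions. Any decision to amplify or abandon the design waits for that number.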